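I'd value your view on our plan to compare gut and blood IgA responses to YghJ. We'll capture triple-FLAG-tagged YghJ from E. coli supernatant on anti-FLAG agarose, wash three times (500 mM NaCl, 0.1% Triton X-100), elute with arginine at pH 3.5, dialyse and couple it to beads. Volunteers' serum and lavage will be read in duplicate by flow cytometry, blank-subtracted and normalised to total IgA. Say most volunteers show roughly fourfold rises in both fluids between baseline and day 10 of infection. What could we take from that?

The beads will report IgA against whatever you couple to them, so my first thought is what else might come through the purification. Infected volunteers will also make IgA against LPS and other E. coli antigens, and culture supernatant contains those. To explain your result, though, a contaminant would have to survive tag-specific capture and three high-salt, detergent washes, end up on the beads, and then supply much of the signal. Those washes disrupt membrane vesicles and strip loosely bound material, so YghJ should be by far the dominant antigen. I'd be comfortable attributing the rise to it.

Then there is the comparison itself. Each volunteer is measured against their own baseline on the same antigen preparation, so the tag and any epitopes lost during the mild acid elution are the same at both time points. Lavage varies a lot in dilution, but dividing by total IgA deals with that, and it also means a general increase in IgA output wouldn't pass for a specific response. Day 10 is a sensible time to see IgA rising after a gut infection, and fourfold is well beyond ordinary duplicate scatter, for readings above blank and within the assay's working range.

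As for gut versus blood, lavage IgA is mostly locally produced secretory antibody, whereas serum IgA is mostly monomeric. Each fold change is relative to its own starting level, so matching rises don't mean matching concentrations. Plotting each person's serum rise against their lavage rise will show whether one predicts the other. Protection and durability would be separate questions.

So you could conclude that YghJ is seen by the immune system during infection, and that most volunteers mount both an intestinal and a systemic IgA response to it by day 10, with a similar relative increase, about fourfold, in each compartment.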